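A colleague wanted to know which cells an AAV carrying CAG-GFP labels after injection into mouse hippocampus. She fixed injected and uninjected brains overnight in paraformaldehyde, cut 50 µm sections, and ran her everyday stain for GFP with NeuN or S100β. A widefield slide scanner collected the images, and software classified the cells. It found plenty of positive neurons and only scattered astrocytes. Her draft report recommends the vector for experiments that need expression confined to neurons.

The recommendation is premature, because nothing yet shows that this stain can detect a modestly expressing astrocyte. After aldehyde fixation, anti-GFP can label neurons intensely and astrocytes faintly even when both make the protein. The likely reason is epitope masking, which would apply whether GFP comes from a vector or an inherited transgene. The software simply records a cell below threshold as negative, and a blank uninjected brain says nothing about such misses.

The most useful addition is a heat-retrieved series. She should take immediately adjacent pairs from each brain, since expression falls with distance from the injection, and include uninjected pairs. After a wash, one member of each pair spends 15 minutes at 80°C in 0.1 M Tris (pH 8.0) with 50 mM glycine. It is then cooled and rinsed in 0.1 M phosphate buffer. Its partner stays unheated.

From there, handling is identical. She should block for 12 hours at 4°C in phosphate buffer with 0.4% Triton X-100 and 10% horse serum. Rabbit anti-GFP and a marker antibody from a different host follow in the same solution, starting at 1:1,000, for 12 hours at 4°C. Sections are washed, given fluorescent secondaries at 1:1,000 overnight at 4°C, washed and mounted. The antibody is essential because heat may reduce GFP's own fluorescence.

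Scanner exposure should be fixed and long enough for dim astrocytes, with each treatment's threshold derived from matching uninjected tissue. She should confirm that structure and markers are intact, check doubtful overlaps by confocal, and divide double-positive cells by all marker-positive cells in each region.

A higher astrocyte fraction after heating, with controls still blank, would mean that the first run overstated neuronal selectivity and that retrieval belongs in every run. Support for the step is only qualitative, and strong viral expression may make it unnecessary. If the pairs agree, she can keep her original protocol.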